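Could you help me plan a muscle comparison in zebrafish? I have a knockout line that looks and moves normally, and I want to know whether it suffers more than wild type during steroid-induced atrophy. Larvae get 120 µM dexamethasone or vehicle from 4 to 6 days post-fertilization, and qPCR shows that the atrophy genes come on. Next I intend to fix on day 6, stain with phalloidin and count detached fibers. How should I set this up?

Just before fixation, hold the larvae at 39 °C for 1 hour, awake and swimming freely. Larvae fixed straight from dexamethasone can look intact despite induced atrophy genes, probably because they move too little to tear weakened fibers. Both genotypes could then score near zero. Heat stimulates swimming and can expose the difference.

1. Pilot the challenge, since these conditions rest on limited evidence. Aim for mild damage in treated wild types and almost none in vehicle controls. Shorten it if larvae die or every group is badly damaged. If nothing detaches, confirm fbxo32 and trim63a induction in unheated siblings before strengthening it.
2. Split each genotype into drug and vehicle groups, each with and without heat. Use at least 20 larvae per group across three independent experiments. Avoid warming them before dosing, which can protect the fibers.
3. When treatment ends, heat the challenge groups with matched volumes and timing, measuring the temperature of the medium itself. Keep the rest at 28.5 °C.
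4. Watch that both genotypes swim comparably, because a sluggish knockout could appear falsely protected.
5. Record deaths, and only then add 0.2 mg/mL tricaine. Earlier anesthesia would stop the swimming.
6. Fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours, then stain with phalloidin.
7. Count detached fibers per larva while blinded, looking for curled stumps that have pulled away from somite boundaries and left gaps.
8. Compare classes of 0, 1–6, and 7 or more detached fibers by chi-square test, or by an exact test if counts are sparse.

Damage in heated knockouts given only vehicle indicates fragility independent of the drug. Report your outcome as susceptibility to detachment under heat challenge, because the strain explanation is inferred and heat also stresses proteins directly.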